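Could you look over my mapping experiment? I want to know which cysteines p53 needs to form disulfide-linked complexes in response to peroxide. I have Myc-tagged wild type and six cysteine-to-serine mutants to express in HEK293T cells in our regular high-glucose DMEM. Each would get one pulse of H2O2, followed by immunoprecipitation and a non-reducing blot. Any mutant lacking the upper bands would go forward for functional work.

Move the whole panel into DMEM with 1 g/L glucose before you treat it. In your regular medium, even wild-type p53 gives no clear complexes after a peroxide pulse, so an empty mutant lane would say nothing about that cysteine. Low-glucose culture brings the peroxide response up to roughly the diamide level, which gives you a signal that a mutation can take away.

Nobody has pinned down the adaptation period, so include overnight and several-day cultures of wild type in the first run, and use the better schedule for all seven constructs. Give each construct an untreated dish, an H2O2 dish and a diamide dish in the same low-glucose medium. After about 15 minutes, block with 100 mM N-ethylmaleimide in PBS for five minutes at 37 °C, lyse with 100 mM iodoacetamide and immunoprecipitate.

Run the samples with and without reductant, using the reduced lanes to compare p53 recovery, and state the glucose level in the figure. Take forward the mutants that are recovered normally but lose peroxide-induced bands seen in wild type on the same blot.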